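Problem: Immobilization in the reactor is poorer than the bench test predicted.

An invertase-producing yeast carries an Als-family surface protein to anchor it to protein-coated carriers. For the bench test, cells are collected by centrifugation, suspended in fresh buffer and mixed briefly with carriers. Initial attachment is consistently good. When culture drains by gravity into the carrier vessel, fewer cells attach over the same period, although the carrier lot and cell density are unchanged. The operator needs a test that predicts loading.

Likely cause: Bench preparation may be activating the anchor. Force is thought to gather Als proteins into strongly binding patches. For Als5p, just one round of pelleting and gentle resuspension can boost early attachment roughly 1.7-fold. Gravity-fed cells skip that stimulus.

Remedy: Test the culture without harvesting it. Buffer the growth medium so that it can double as the binding medium. For a batch already grown without buffer, check the pH and use it directly. Swirl only enough to suspend the cells, dispense slowly, and standardize mixing. Stop by ten minutes, since shaking can activate cells within about fifteen.

Confirmation: The effect is not established for every construct or centrifuge setting. Split each of at least two cultures into an undisturbed portion, a portion pelleted and returned to its own medium, and a portion additionally vortexed for one minute at 2,500 rpm. Assay each in triplicate. A pelleted-to-undisturbed ratio clearly above one reveals a preparation artifact. A further rise on vortexing does not show that pelleted cells were at baseline.

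Prevention: Base loading predictions on undisturbed cells, and require any exchange procedure to reproduce their binding.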